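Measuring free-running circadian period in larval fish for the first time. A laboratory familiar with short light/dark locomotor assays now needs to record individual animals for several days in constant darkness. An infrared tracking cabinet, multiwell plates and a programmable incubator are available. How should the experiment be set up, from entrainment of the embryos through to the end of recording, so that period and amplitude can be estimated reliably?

Assuming zebrafish, entrain embryos from the day of fertilization on 14 hours light and 10 hours dark at 28 °C, with about 50 per dish. At 4 days post-fertilization (dpf), load larvae with inflated swim bladders singly into square 96-well plates, filled to the rim with E3 (about 650 µL), interspersing the groups. Record through the usual lights-off, then keep them dark for at least three full cycles, unfed. Running beyond 5 dpf generally needs ethical approval, and starvation increasingly weakens activity after 7 dpf.

Run a blank plate first to check evaporation, light leaks, fogging and temperature. Cover indicator LEDs and hold the water within about 0.2 °C, because temperature cycles also entrain the clock.

Dry the rims and seal with optical qPCR film, which larvae tolerate to about 7 dpf. This avoids salinity swings and refills that could act as time cues. Load spares and exclude wells with bubbles, which disrupt tracking. For longer runs or 48-well plates (about 1 mL when open), pilot the seal first or use a humidified chamber. If top-ups are unavoidable, do them under infrared at irregular, logged times, since even dim red light can affect fish.

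Export activity in 10-minute bins, discard the first 12 hours of darkness, detrend, and fit a damped cosine to each larva, cross-checking with Lomb-Scargle or in BioDare2. Report amplitude relative to mean activity, and the fraction rhythmic by a preset criterion.

Aim for 24 larvae per group in each of three clutches. If darkness leaves them too inactive to fit, constant dim light often helps, although it can alter the period.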